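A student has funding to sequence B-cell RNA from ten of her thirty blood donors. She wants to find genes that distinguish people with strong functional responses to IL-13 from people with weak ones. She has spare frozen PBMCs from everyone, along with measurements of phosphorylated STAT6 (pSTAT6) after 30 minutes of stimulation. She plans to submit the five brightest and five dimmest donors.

STAT6 can be phosphorylated through IL-13Rα1-LOR1a, a shortened receptor that dampens later responses and varies in abundance between people.

**1. How could this affect her sequencing comparison?**

Her bright group may include functionally poor responders rich in the short isoform. Mixed groups would blur the differences she seeks, however deeply she sequences.

**2. How should she pick the ten?**

She should culture negatively selected B cells with and without 20 ng/mL IL-13 for about 24 hours, then stain for viability, CD19 and CD23. Each donor's score is the treated minus the untreated percentage of live B cells expressing CD23. Fresh cells make a poor control because their CD23 falls in culture. After checking that the dose does not turn nearly every cell positive, she should confirm both extremes from second vials and submit those donors.

**3. Are her original measurements still useful?**

Yes, plotting them against the new scores exposes donors who signal without responding. Donor evidence for the isoform is sparse, so she should test that explanation by isoform-specific RT-qPCR on RNA collected alongside the CD23 reading.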